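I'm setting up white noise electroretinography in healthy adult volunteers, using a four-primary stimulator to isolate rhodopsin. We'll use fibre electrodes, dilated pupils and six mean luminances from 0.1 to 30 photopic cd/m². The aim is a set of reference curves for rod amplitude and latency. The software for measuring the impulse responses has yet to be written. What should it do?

Your design isolates an input, but measures the output of a whole network under changing conditions. Keeping the input selective doesn't guarantee that the output keeps its shape, or even its sign. Software that assumes otherwise can measure the wrong wave quite reproducibly.

There is a specific reason for caution. In mice expressing human L-opsin, rhodopsin isolation at about 2.5 to 10 cd/m² can yield what looks like an inverted cone response, nearly as large as the directly driven one. The mechanism is unproven and laboratories' findings are mixed, so neither the effect nor that range can be assumed in people. If it does occur, your brighter reference values would enshrine an overturned cone-like peak as a normal rod trough.

Have the software decide polarity before it looks for peaks, and try it on a few volunteers first. At each luminance, supply two rhodopsin-isolating records, two L-cone-isolating records at the same mean chromaticity, and a steady-background record. It should cross-correlate with pigment excitation, flag traces indistinguishable from noise, and compare the rest by signed correlation with the dimmest rod response and that level's negated cone response. Build the reference curves only from rod-shaped levels, and export inverted traces separately, neither flipped nor counted as zero.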